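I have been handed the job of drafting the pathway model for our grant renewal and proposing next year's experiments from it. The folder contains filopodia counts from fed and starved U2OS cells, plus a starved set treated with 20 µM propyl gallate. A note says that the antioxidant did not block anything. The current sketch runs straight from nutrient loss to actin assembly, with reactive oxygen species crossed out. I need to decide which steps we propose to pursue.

Every aim depends on that crossed-out step, so I need to know what propyl gallate actually tested. It can act like superoxide dismutase. If starved cells release superoxide, it would convert a species that barely crosses membranes into H₂O₂, which enters and signals. That is probably why it enhances this response in U2OS cells. Its failure to inhibit gives me no grounds for deleting oxidants.

Before drawing anything, I need to remove peroxide and supply it.

1. I will use LifeAct, since extra fascin can raise counts, and avoid antioxidant antifades, which can lower them.
2. After two rinses, I will starve cells for two hours in glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA. A glucose add-back will separate sugar loss from serum loss.
3. My deciding comparison will be starvation with or without 60 µg/mL catalase, backed by a heat-inactivated control.
4. Cells in complete medium will get two hours with or without 0.2 mM H₂O₂.
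5. I will retest propyl gallate in fed cells, starved cells and starved cells plus catalase, holding ethanol constant.
6. I will keep number and length separate. Each independent run's mean counts will give a fraction inhibited, (starved − starved with catalase) / (starved − fed).

If catalase removes much of the induction and peroxide produces filopodia in fed cells, H₂O₂ goes into the model. I will draw it outside the cell, where catalase acts, and build the aims around its source and targets. I will be more confident if catalase also wipes out the propyl gallate increase. If catalase fails, intracellular oxidants stay in with a question mark.

The NADPH oxidase arrow must be dashed, because that source is inferred. So is the dismutase mechanism, and propyl gallate oxidizing in medium could also provide peroxide. The evidence covers little ground, so I will measure the enhancement myself. Any aim using another cell line will begin with finding an effective, nontoxic peroxide dose and checking that catalase blocks it.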